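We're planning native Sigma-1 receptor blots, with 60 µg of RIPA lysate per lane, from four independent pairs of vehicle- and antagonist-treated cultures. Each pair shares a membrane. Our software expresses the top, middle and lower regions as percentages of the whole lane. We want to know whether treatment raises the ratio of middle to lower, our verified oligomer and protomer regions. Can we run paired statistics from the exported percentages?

Variation between membranes is the usual objection, but your pairing handles that.

The more interesting issue is that a whole-lane total assumes everything detected is your target. Antibodies can pick up extra material in a new format, and on heavily loaded native blots like yours, the top band is probably background: it can remain in knockouts even when SDS-PAGE looks clean. Counting it as receptor inflates oligomer fractions and compresses drug effects.

To do that damage, though, it has to survive into your final number. Your percentages are the middle and lower intensities divided by the same total. Divide one by the other and the total cancels, however strong the top band is.

So use the export as it stands. Calculate middle divided by lower for each lane, take logarithms, and run a paired test across the four experiments, reporting the fold change with its confidence interval.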